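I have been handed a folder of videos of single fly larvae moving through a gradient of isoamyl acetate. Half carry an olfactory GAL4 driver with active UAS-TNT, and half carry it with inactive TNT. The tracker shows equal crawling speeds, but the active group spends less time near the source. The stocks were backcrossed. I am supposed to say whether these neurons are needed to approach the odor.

A quick yes could blame the neurons for a defect that comes with the active TNT stock. That stock may blunt attraction without any driver, and neither backcrossing nor normal speed excludes this. The evidence is from one plate assay, so I should check on our tracker. I will film both TNT lines without the driver, choose a concentration where they and the driver with inactive TNT approach normally, and rerun all four genotypes. Silenced larvae must fall below both driverless active TNT and driven inactive TNT. Until then, I can report only a genotype difference.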